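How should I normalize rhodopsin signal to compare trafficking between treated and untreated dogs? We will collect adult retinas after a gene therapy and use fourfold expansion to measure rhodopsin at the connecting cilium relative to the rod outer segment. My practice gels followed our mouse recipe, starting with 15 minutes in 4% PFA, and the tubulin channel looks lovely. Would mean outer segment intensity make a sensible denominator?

Change the fixation before choosing a denominator. With that recipe, canine outer segments become badly disrupted and unevenly swollen, even beside excellent axonemes. Their mean intensity will partly report that damage, which one expansion factor cannot correct.

For every animal, remove the cornea, lens and vitreous, then give the eyecup 3 hours in 4% PFA and another 24 hours in 2% PFA. Take 5 mm punches and peel the retina from the pigment epithelium. Anchor and gel normally, and denature in SDS buffer at 95°C for the whole 90 minutes. The extra crosslinking protects outer segments without noticeably limiting expansion or relocating centrin and CEP290.

Next, inspect rhodopsin and cone arrestin staining beside an unexpanded section, looking for breaks and bulges. Calculate your ratio only once the shapes agree, using identical staining and acquisition settings for both groups.

Leave the practice gels out of the analysis. Equal antibody brightness across the two fixations has not been established, so if the ciliary signal is faint, try both on matched spare tissue before collection day.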